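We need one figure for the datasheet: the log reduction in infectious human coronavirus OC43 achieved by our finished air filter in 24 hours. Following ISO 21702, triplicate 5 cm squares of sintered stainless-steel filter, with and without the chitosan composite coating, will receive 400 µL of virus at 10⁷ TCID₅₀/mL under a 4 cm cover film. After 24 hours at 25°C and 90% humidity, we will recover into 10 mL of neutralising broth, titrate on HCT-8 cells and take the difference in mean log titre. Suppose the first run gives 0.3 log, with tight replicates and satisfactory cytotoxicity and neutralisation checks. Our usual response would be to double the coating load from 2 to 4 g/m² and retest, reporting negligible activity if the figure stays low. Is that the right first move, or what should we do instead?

Doubling the load makes sense if 0.3 log, about a twofold reduction, reflects a weak coating. Cytotoxicity and continued action in the broth are covered by the checks, and tight replicates argue against a large effect lost in noise. Drying should be limited at 90% humidity. The nominal input of 4 × 10⁶ TCID₅₀ also gives ample range, provided the virus can be recovered from the control.

That proviso has not been measured. ISO 21702 is designed for non-porous surfaces, where the inoculum stays under the film and washes off readily. Sintered steel can draw it into the pores, and the coating may change both wetting and retention. The bare filter could therefore trap or inactivate much of the virus itself. If it lost 3 log and the coated filter lost 3.3, the result would be the same tidy 0.3 as if both were nearly inert. A neutralisation check on the wash liquid would not reveal this, and a heavier coating would be judged against the same uncertain baseline.

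The distinction matters because the datasheet concerns the finished filter, while the subtraction measures only what the coating adds. Negligible activity could thus be the wrong description even if the subtraction were entirely accurate.

The first move should be to repeat the test at 2 g/m² with an inert, non-porous reference alongside both filters, recovering from all three immediately and at 24 hours. Immediate recovery shows how much virus each filter withholds, and the reference shows ordinary decay. If either filter yields much less than the reference, measure viral RNA in the same eluates, since recovered genomes without infectivity support inactivation, whereas loss of both leaves retention possible. Report the finished filter's reduction against the reference only once recovery is shown to be adequate. Losses on the bare steel remain a risk rather than a finding, but it is clear that 0.3 log alone justifies neither reformulation nor the datasheet claim.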